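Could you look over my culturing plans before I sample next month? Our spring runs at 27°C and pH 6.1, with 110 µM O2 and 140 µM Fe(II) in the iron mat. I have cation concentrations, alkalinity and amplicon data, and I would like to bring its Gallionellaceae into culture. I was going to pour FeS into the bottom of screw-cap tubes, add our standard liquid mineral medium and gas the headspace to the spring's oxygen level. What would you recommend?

Cast the FeS as a slanted plug on a plain agarose base, leaving an exposed shelf beside it. Cells sink with their oxides, and your present design would drop them onto nearly anoxic FeS.

For each 10 mL tube, let 1–2 mL of 0.5% agarose medium solidify. Tilt to 45° and add 0.5–0.8 mL of autoclaved FeS mix (equal parts suspension and medium, 1.3% agarose) on one side. Once it is firm, cover it with 4 mL of liquid.

Skip the gassing, because oxygen drops with depth and anything leaner than air would probably starve the shelf. Also replace the standard medium with one reproducing your spring's Na, K, Mg, Ca, pH and alkalinity, plus 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals.

Follow blanks for two weeks, aiming for your 110 µM O2 and 140 µM Fe(II) at the shelf itself by varying liquid depth or plug size. Then inoculate 100 µL of 10^-4 to 10^-6 dilutions, incubate for 14 days in darkness at 27°C, and test shelf deposits by qPCR. Few sites have been tried, so check your cultures against your amplicons.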